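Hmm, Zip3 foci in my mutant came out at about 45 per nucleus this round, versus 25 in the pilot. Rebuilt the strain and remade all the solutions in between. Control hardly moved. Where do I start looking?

Start with the rebuilt strain. A steady control argues against a general effect of the new solutions, though it doesn't exclude something that only the mutant is sensitive to. I'd consider the causes in this order:

- The two strains differ genetically. The new one could be heterozygous, carry a different allele or tag, or have gained a modifier in the cross, especially if 45 is close to your control. Equally, the pilot strain could be the faulty one. Check both by PCR for the mutant and wild-type alleles, sequence any point mutation, and compare tags on Zip3 and elsewhere.
- You caught a different stage. Zip3 foci accumulate through prophase, so a delayed mutant can still be climbing when the control has plateaued. Compare nuclei with similar Zip1 staining and sample several times.
- The mutant responds to culture conditions. Partial alleles can be sensitive to temperature or medium changes that wild type shrugs off, so check the recipes, pH, aeration and actual incubator temperature.
- Detection changed. Better spreading or staining can lift dim mutant foci over the threshold while barely affecting bright control foci. Use identical imaging settings and exclude polycomplexes.

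Today, recount both sets of images blind with one method, and plot the individual nuclei. That will show whether the difference survives, and whether the pilot mean rested on a few early nuclei.

Then thaw the pilot strain and run it alongside two independent rebuilt isolates and the control, all in the same solutions. Take three time points around your usual one and count about 50 nuclei each. If old and new still give 25 and 45, it is the strain, and a backcross will show whether a second locus is involved. If they agree, look at conditions and timing, testing any surviving old solutions. Should timing remain ambiguous, compare them in an ndt80 background, unless your mutant makes few breaks. In that case a long arrest may itself raise its count while the control stays put, so use Red1 staining to pick prophase nuclei in NDT80 cells, and check that ndt80 didn't come in with the rebuild.

Don't pool the two rounds or assume the pilot was the right one.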